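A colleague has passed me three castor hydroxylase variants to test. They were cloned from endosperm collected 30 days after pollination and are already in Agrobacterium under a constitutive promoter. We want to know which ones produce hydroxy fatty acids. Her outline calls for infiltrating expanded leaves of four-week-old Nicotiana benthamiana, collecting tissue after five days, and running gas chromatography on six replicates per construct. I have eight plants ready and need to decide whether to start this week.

Does the 30-day age matter? It would if I were injecting those castor seeds and keeping them on the plant for another 20 days. Almost all seeds treated at 20–30 days abort, so I would wait for peak oil synthesis near day 40 and still expect 50–60% to die, even with dilute bacteria and a vent hole.

But those seeds only supplied the genes. My bacteria go into expanded leaves, which routinely tolerate infiltration for five days. No seed has to survive, so I can start this week with the plants I have.

I will resuspend the cultures at matching densities in our usual infiltration buffer with acetosyringone. Using a needleless syringe, I will put all three variants and an empty vector into separate marked patches on each of six plants, rotating their positions. That leaves two spare plants. On day five I will cut out the patches, confirm expression, and measure hydroxy fatty acids against each plant's own control, counting the plant as the replicate.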